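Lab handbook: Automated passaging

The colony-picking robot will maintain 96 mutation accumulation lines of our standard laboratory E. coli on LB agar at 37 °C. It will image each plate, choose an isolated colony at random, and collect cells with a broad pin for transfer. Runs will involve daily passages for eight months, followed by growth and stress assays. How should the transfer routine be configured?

The usual routine aims the pin at the colony's center, which samples the same region at every passage. In E. coli MG1655 on this medium and schedule, large center picks yield lines that grow more slowly and survive heat and ethanol better than edge picks, despite single-cell bottlenecks. Randomizing the colony leaves that aim unchanged. Use the following routine for other strains too, without presuming that they respond identically.

1. Start all 96 lines from one colony and freeze the ancestor. This gives them a common starting point that can be revived.

2. Assign a target coordinate to each plate before spreading, and select the isolated colony closest to it. Fixing the target in advance keeps size and appearance out of the choice.

3. Schedule every harvest at the same colony age. Between 8 and 24 h, older colonies give a greater average loss of growth rate per transfer, so plates should not age unequally in the queue.

4. Collect the entire colony into PBS and mix thoroughly. This is the essential change, because it lets each region contribute in proportion to its cell numbers. Rinsing a center pick into buffer still gives a center sample.

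5. Dilute the suspension and spread it for isolated colonies. This supplies the next single-cell bottleneck.

6. Every 50 transfers, store each line in 25% glycerol at −80 °C. These stocks allow recovery after a failed run and provide intermediate time points.

Expect growth rates between those that edge and center picking would give. Describe the sampling as standardized rather than unbiased, since simulations show an excess of beneficial mutations even when whole colonies are sampled at random.

A pin that removes only part of a colony cannot perform step 4. Disable direct pin transfer, let the robot identify the colony, and lift all of it into PBS with a loop before automated mixing and plating.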